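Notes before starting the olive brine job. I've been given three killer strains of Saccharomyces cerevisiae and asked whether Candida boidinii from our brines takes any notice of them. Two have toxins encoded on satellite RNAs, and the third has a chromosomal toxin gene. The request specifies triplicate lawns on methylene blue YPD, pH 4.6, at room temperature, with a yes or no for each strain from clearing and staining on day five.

A clear patch comes from cells failing to grow, and a blue edge from cells dying. Anything else the lawn does can slip past. Kodamaea ohmeri LESF 1474, next to the Klus toxin producer S. cerevisiae DSM-70459, makes a late white halo rich in elongated cells with no clearing, staining or detectable death. Removing the satellite RNA encoding Klus removes that halo. I have no grounds to assume C. boidinii does the same, but if it did I would hand in a false "no."

My plan is therefore as follows.

1. I'll take the day-five scores, keep the plates, and log white rings separately.
2. I'll borrow the Kodamaea pair to set the endpoint. Failing that, I'll begin by looking every other day for a fortnight.
3. For any ring, I'll count elongated and normal cells from ring and distant lawn in a chamber, on all three plates. A higher elongated share tells me it is more than dense growth.
4. Since a ring says nothing certain about survival, I'll bring both samples to 1,000 cells/mL, plate 100 µL on YPD, and compare colonies after three days.
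5. If a satellite carrier causes the ring, I'll try curing it on YPD with 5.0 µM cycloheximide, confirm loss of both the RNA and killing on a sensitive lawn, and spot it beside its parent. A lost ring is satellite-dependent, while a persisting ring can't be credited to the lost toxin.
6. Ringless negatives become "no killing or halo by day N; cell shape not assessed."

My benchmate asks, "Can you count on the cycloheximide, and what if it doesn't take?"

It works for the Klus producer, but for my two satellite carriers it is only a first attempt, and it cannot remove the third strain's chromosomal gene. That strain would need a deletion derivative. Wherever I lack a verified toxin-free control, I'll report the ring, shape counts and survival, and leave the cause unassigned.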